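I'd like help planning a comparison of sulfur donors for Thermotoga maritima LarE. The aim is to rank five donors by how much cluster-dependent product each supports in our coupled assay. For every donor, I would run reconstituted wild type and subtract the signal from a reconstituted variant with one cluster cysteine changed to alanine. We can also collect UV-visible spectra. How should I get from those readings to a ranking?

Measure the reconstituted variant's activity before you subtract it from anything. LarE with one ligand replaced still gives around two-thirds of the wild-type signal. Calling that background would remove much of the real activity and could scramble your ranking.

Prepare both proteins the same way, with matched air exposure, and take A410/A280 at 100 μM straight after purification. Repeat the spectra after parallel reconstitution and desalting. Expect the variant to start at about half the wild-type ratio and finish looking nearly normal, so a pale fresh preparation is no assurance of inactivity. Then assay it anoxically with your standard donor, beside wild-type dilutions and an enzyme-free reaction.

If clear activity remains, make the pairwise doubles and the triple. The doubles should be greatly impaired and the triple almost inactive. Confirm that the triple folds, and reconstitute it to see what absorbance it picks up.

For each donor, run that triple, a no-enzyme blank and a wild-type dilution series, since the assay responds nonlinearly to enzyme amount. Rank the donors by how little wild type is needed to reach the same signal above the validated triple's baseline.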